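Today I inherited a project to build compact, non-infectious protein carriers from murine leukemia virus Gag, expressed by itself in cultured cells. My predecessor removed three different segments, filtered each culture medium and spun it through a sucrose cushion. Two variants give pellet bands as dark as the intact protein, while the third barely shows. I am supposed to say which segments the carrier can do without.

A filter and a cushion select material by size and sedimentation, whether or not it is a shell. Assembly-defective HIV-1 Gag can pellet strongly without making recognizable particles, possibly on shed membrane. The evidence is narrow, and I don't know whether this mouse virus protein does likewise. I need to see the structures, especially for the two variants that look fine.

First, I'll express all three beside intact Gag and empty vector in our intended production cells. Results from proviral clones may not carry over.

Second, I'll measure pellets and lysates by the same western, using an epitope that every variant retains. Release of pelletable Gag is 100 × (variant pellet/lysate) / (intact pellet/lysate).

Third comes the deciding step. I'll fix cells at harvest, around 48 hours, for thin-section electron microscopy, and search the plasma membrane, cytoplasm and extracellular space in independent transfections. Intact Gag should give dense round shells on the order of 100 nm.

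Fourth, I'll pair each band with its images. A band with round buds and free particles supports a working carrier, whereas a band with only broad, dense patches suggests faulty assembly. For the faint variant, tethered particles would point to scission, intracellular particles to targeting, and no structures despite expression to early assembly failure.

Fifth, wherever the two disagree, I'll image the pellet, since sections can miss scarce or irregular particles. Protease protection and myristoylation dependence are no shortcut, because vesicles loaded with Gag could show both.

For now I can report only that two variants are released in pelletable form, with particle formation undetermined. If one yields nothing but aberrant structures, its missing segment is needed for recognizable particles under our conditions. That would not prove the segment makes assembly contacts, since removing it might misfold the rest.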